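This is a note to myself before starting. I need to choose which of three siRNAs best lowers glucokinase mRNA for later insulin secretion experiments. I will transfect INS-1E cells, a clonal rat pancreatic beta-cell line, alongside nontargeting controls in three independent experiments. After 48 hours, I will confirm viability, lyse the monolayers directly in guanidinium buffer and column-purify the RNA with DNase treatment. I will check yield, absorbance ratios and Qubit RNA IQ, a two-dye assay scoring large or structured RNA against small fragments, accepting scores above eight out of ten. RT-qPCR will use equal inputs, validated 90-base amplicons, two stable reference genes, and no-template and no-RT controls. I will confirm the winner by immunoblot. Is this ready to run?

Your ranking depends on the RNA being comparably intact across samples, and your evidence for that is somewhat indirect. RNA IQ reads dye binding, so structured ribosomal RNA could still score well after some messenger RNA had been nicked. The question is whether anything here would cause enough hidden damage to change the winner.

The word pancreatic suggests a mechanism, since pancreas is notorious for ribonuclease. That enzyme load comes from acinar tissue, however, and you have a clonal beta-cell line lysed directly in guanidinium, with no dissection or delay. A toxic siRNA could cause degradation before lysis, but you are confirming viability. Even if moderate nicking went unnoticed, 90-base amplicons tolerate it well, and two stable reference genes would absorb most of a general loss. Damage would have to be substantial and selective to reorder your siRNAs, and I see no plausible source of that. An electrophoretic integrity check would be very unlikely to alter your choice.

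A different possibility is that a cleaved glucokinase fragment lingers and still amplifies, making a good siRNA look weaker. This can happen, but such fragments are usually cleared quickly, and the error would understate knockdown. It would not make an ineffective siRNA look effective. Your immunoblot will also show whether the chosen one lowers the protein, which is what matters for secretion.

Genomic DNA and reagent contamination could flatten the differences, but the DNase treatment and your no-RT and no-template controls address them. One unusually good transfection could flatter a candidate, which is why your three independent experiments with nontargeting controls are useful. If two siRNAs remain too close to separate, either would meet your purpose.

None of these objections holds up well against your design, and I am confident it can identify the most useful of the three. Yes, it is ready, so run it as written.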